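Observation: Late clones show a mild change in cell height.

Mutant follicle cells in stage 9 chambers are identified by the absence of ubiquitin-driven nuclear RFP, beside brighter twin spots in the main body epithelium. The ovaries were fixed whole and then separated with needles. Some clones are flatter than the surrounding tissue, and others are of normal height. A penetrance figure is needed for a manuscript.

Late-stage penetrance can be understated when clones are labelled through actin-Gal4 and tub-Gal80, since non-mutant cells may glow from stage 6. Here the label comes directly from a ubiquitin promoter, so there is no repression to fail and stage 9 can be scored as usual. The twin spots and fixation before separation also support these being real clones.

Compare each clone's height with that of adjacent RFP-positive cells, and give the proportion that are flattened, with its uncertainty. It is reasonable to consider protein perdurance or a partial requirement for the unaffected clones.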